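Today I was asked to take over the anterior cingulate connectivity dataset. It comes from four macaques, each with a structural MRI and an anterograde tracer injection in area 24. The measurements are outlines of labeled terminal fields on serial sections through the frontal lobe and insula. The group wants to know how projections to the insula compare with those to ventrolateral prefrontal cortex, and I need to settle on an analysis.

These measurements come from tracer carried inside axons. In human diffusion tractography, I would worry about large anterior–posterior bundles steering streamlines away from these targets, and I might reweight the orientation amplitudes. Tracer stays with its axon through a crossing, so that bias cannot arise here. I'll do the normal analysis, first confirming that each injection stayed within area 24 and spared the white matter. Then I'll measure labeled area at regular section intervals, express each target as a share of that animal's total, and show all four animals individually.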